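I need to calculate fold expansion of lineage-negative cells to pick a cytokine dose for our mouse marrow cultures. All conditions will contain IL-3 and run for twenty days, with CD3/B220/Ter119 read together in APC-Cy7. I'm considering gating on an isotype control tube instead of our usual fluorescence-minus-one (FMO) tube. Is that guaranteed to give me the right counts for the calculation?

No, but run it. Mast cells accumulating in these cultures can bind antibodies nonspecifically. An FMO cannot see that, so it calls them lineage-positive, understating expansion and possibly misranking your doses. Isotypes can reveal this background, but may be more or less sticky than your antibodies, and a raised gate can lose dim true positives. For each condition, replace only the pool with controls matched for isotype, fluorochrome and concentration. Wherever that tube exceeds the FMO, gate above its dim population, confirm that fresh marrow positives clear it, and calculate expansion from those counts.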